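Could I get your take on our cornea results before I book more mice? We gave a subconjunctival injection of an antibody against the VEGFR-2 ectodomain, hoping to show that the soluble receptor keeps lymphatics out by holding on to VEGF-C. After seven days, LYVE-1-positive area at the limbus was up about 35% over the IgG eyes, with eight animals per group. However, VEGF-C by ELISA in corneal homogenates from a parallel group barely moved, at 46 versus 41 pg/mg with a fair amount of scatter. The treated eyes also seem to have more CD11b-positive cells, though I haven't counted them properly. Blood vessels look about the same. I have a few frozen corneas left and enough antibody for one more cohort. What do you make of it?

Your result fits the hypothesis, but it doesn't yet separate VEGF-C release from inflammation, so I'd examine the frozen corneas before booking mice. The flat ELISA is inconclusive. It may measure total VEGF-C, which release needn't change, or your antibody may leave VEGF-C bound, since even a neutralizing clone can free one ligand but not another.

There are three explanations to consider:

- The antibody freed VEGF-C as intended. Lymphatic growth without blood vessel growth fits, although the antibody probably also blocks membrane VEGFR-2, which could mask angiogenesis.
- It provoked inflammation through immune complexes or endotoxin. Recruited macrophages make VEGF-C and VEGF-D, so the CD11b cells make this a serious rival.
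- The measurement includes LYVE-1-positive macrophages, inflating the apparent lymphatic area.

Start by rescoring your images blind, counting CD11b cells and measuring only tubular, CD11b-negative lymphatics, with each animal as one data point. Sprouts extending into the cornea are more convincing than extra limbal area. Also test both antibody and IgG for endotoxin.

Check whether your clone displaces VEGF-C. Preload plate-bound VEGFR-2 with VEGF-C, add antibody or IgG for about six hours with the ligand concentration unchanged, then wash and detect retained VEGF-C. Include antibody-first wells, since blocking new binding could also matter over seven days. Separately, add excess receptor to your ELISA standards, which should lower the signal if it reads only free VEGF-C, and confirm that antibody alone leaves the curve unchanged.

Use some frozen tissue for Prox1, LYVE-1 and F4/80 staining. With the rest, you could pull down VEGFR-2 using a noncompeting antibody and look for less bound VEGF-C after treatment. Pilot that on untreated corneas, since the amounts may be below detection.

If the vessel growth holds up and the clone displaces or blocks VEGF-C, I'd use the last cohort for antibody versus matched IgG, each with and without macrophage depletion, using clodronate and control liposomes. Verify depletion, and size the groups from your current scatter. Growth that persists would support your model, whereas losing it would suggest macrophage dependence, though freed VEGF-C can itself recruit macrophages. If antibody is too limited for that design, compare antibody and IgG with both groups depleted.

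VEGFR-3 blockade is less informative, because it would suppress either route. For independent evidence, the strongest follow-up is selective knockdown of the soluble splice form, which spares the membrane receptor and doesn't depend on displacement.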